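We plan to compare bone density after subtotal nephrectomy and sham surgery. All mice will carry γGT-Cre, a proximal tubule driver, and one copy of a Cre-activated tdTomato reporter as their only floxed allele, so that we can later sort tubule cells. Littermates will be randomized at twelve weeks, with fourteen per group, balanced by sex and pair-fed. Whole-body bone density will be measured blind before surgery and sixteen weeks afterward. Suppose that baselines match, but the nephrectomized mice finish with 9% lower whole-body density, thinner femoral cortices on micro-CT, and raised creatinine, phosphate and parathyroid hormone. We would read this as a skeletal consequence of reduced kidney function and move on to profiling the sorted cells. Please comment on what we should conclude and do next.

Lower bone density alongside raised creatinine, phosphate and parathyroid hormone looks like the bone disease of kidney failure. Before accepting that, I want to see whether these mice could reach the same endpoint by another route.

The Cre driver is the first thing that catches my eye, since tissue-specific drivers can be active outside their intended organ. That would matter if I were deleting a gene and attributing the bone phenotype to the tubule. Here the only floxed allele is a reporter, so stray recombination would just colour other cells. Any burden from Cre or tdTomato is shared by randomized littermates. It might modify the size of the response, but it cannot by itself explain a difference between surgeries.

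Could the nephrectomized mice simply have eaten less? Pair-feeding addresses that, while sham surgery covers the general effects of an operation. They might still lose weight or move less, but after sixteen weeks those would most plausibly be consequences of their kidney disease and so fall within my claim. Matching baselines, balanced sexes and blind measurement leave little room for allocation or observer bias.

The whole-body measurement deserves a thought because projected density can shift with body size and composition. Yet micro-CT independently shows thinner femoral cortices, which a soft-tissue artefact would not produce. Calcification of vessels would, if anything, add mineral signal and hide some of the deficit. The blood results also confirm that the surgery impaired kidney function and disturbed mineral handling in the expected direction.

What I cannot tell is how much of the effect runs through parathyroid hormone, acidosis or reduced vitamin D activation. Those are possible routes from kidney to bone, though, and my conclusion does not choose among them. Likewise, changes in the sorted cells will offer candidate mechanisms to test later.

None of the rival explanations holds up well, so I am confident in reading the lower density and thinner cortices as a skeletal consequence of reduced kidney function. We should move on to profiling the sorted tubule cells.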